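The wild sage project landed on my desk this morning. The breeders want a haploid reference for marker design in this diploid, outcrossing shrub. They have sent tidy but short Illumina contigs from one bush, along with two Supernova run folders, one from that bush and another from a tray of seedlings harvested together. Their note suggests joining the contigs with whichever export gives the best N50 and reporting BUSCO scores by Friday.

I will make the guide from the single bush, exporting it as pseudohap2 and using just one of the pair. Choosing on N50 could hand me a megabubbles file, which includes both haplotypes of phased regions. A scaffolder can copy those into the result as different loci, so tidy contigs offer no protection. With the seedling megabubbles, I would expect false duplication in many or most complete BUSCOs. I do not know that re-exporting the mixed sample would rescue it.

I also cannot assume that one pseudo-haplotype is free of extra alleles, especially in an outcrosser. Before using it, I will count duplicated BUSCOs, map the bush's reads to look for stretches at half the usual depth, and compare its length, without scaffolds under 250 bp, against that bush's k-mer estimate. If those suggest allelic leftovers, I will run Purge Haplotigs and measure again. Plants have real duplicates too, so copies supported by depth stay.

Only then will I scaffold. Friday's report will show single-copy and duplicated scores separately for the contigs, guide and product.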